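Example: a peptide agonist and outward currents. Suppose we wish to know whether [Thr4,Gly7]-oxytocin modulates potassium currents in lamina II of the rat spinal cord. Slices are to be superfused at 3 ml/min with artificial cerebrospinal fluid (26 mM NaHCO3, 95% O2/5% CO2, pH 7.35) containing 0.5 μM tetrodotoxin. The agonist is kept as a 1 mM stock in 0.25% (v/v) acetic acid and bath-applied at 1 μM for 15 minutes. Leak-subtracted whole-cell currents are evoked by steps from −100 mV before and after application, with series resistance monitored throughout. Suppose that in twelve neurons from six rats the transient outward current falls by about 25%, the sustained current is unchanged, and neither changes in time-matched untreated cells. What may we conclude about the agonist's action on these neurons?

The untreated cells control for time and dialysis but receive no acetic acid, so the solvent deserves a calculation, since transient potassium currents are sensitive to external pH. Glacial acetic acid is about 17.5 M, making the stock roughly 44 mM. A thousandfold dilution leaves 44 μM acid against 26 mM bicarbonate, consuming less than 0.2% of the buffer. With gassing, pH falls by roughly 0.001 unit, and even if all the generated CO2 were retained it would fall by less than 0.02. Removing a quarter of the current would probably require a shift of several tenths of a unit or more. Acetate itself generally needs millimolar concentrations to acidify cells appreciably, and continuous superfusion prevents accumulation. The solvent is therefore an implausible cause.

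A second possibility is recording drift, because rising series resistance or shifting inactivation can preferentially reduce a fast current. However, series resistance is monitored, holding at −100 mV should remove most inactivation, and the time-matched cells are stable. Nor is delivery limiting: 45 ml passes through a chamber of perhaps 1 ml, and 15 minutes should allow ample penetration to the recorded cells.

The concentration matters more for naming the receptor. Although this agonist strongly prefers rat oxytocin receptors, 1 μM is hundreds of times its approximate nanomolar affinity, so those receptors are probably saturated and some vasopressin receptor activation is possible. This qualifies the mechanism without undermining the effect.

The supported conclusion is that 1 μM [Thr4,Gly7]-oxytocin reduces the transient, A-type outward current in these lamina II neurons by about 25%, without detectably affecting the sustained current. The action persists in tetrodotoxin, so it does not require sodium spikes in the network and is most simply explained as postsynaptic. Oxytocin receptors are the likeliest mediators, an assignment that block by a selective antagonist would establish.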